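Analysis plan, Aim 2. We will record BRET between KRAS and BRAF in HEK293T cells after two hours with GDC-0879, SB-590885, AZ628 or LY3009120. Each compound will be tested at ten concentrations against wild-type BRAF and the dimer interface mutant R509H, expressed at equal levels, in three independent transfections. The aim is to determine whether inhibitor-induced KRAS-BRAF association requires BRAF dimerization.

No compound will be interpreted until its binding to R509H has been measured. This mutation can weaken type I binding roughly fivefold while sparing type II, which could mimic a class difference in dimer dependence. That estimate rests on few compounds and an engineered domain, so it will not be used to adjust our data.

We will run TR-FRET tracer displacement on both purified kinase domains, keeping protein well below each IC50. Ki will be IC50 / (1 + [tracer]/Kd), using each protein's own tracer Kd. Cellular titrations will be lengthened in proportion to any affinity loss, with kinase-domain dimerization BRET at matching doses.

We will tabulate raw amplitudes and R509H-to-wild-type ratios of Ki, dimerization EC50 and association EC50, then apply these rules:

- Lost association with weakened binding will be reported as confounded.
- Retained association with persisting dimers will be reported as inconclusive.
- With preserved binding and no dimers, loss will support dependence and retention will support independence.

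If no compound qualifies, we will declare the question unresolved.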